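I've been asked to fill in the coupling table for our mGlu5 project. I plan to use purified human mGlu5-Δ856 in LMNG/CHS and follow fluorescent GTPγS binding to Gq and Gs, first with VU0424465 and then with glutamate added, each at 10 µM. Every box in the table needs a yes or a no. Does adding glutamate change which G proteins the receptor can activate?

Every "no" in my table would come from a receptor in detergent. In LMNG/CHS, this construct activates Gs with VU0424465 alone, but adding glutamate abolishes that response while Gq activation rises. In lipid bicelles, the same pair does activate Gs. I would be crediting the ligands with an exclusion that depends on the receptor's surroundings, and more detergent replicates would only repeat it.

So I'll divide one preparation between LMNG/CHS and 12% bicelles of DMPC:CHAPSO at 2.8:1. Each half gets both G proteins with vehicle, each ligand alone and the pair, and I'll add a bicelle blank without receptor. I need 20 nM receptor, 100 nM heterotrimer and 100 nM BODIPY-FL GTPγS, read for 10 minutes at 15 °C.

Getting Gs back still leaves room for a preference for Gq. To judge that, I'll compare the pair's Gs:Gq ratio with that of VU0424465 alone, both in bicelles. The table will have a column for each environment, and the missing response will be entered as "absent in LMNG/CHS."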